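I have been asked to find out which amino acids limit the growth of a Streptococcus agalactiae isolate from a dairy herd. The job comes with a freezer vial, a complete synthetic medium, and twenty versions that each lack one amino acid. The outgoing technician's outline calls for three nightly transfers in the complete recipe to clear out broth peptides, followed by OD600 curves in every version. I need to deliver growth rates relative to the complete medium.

Those transfers worry me more than the peptides do. One to three nights in defined medium can enrich mutants of fabT, the fatty acid synthesis repressor gene, and I could end up describing a population genetically different from the vial.

I can remove peptides by washing. I'll grow three separate colonies overnight in Todd Hewitt, refresh them in it to OD600 0.4, and save pellets. After two washes in base lacking sugar and amino acids, I'll inoculate at 0.05, with a no-sugar control for background. I'll fit log OD after the first one or two doublings and record lag on its own.

I also need bulk fabT sequences from the inocula and each condition's endpoint, because a picked colony could hide a mixture. If a dropout well takes off late, I'll regrow it in Todd Hewitt and retest. Adjustment should reset, whereas a mutation will persist.

The evidence covers only one strain background and recipe, so my isolate may differ. Before allowing synthetic-medium precultures, I'd want triplicates to remain wild type after one and three passages in both media.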